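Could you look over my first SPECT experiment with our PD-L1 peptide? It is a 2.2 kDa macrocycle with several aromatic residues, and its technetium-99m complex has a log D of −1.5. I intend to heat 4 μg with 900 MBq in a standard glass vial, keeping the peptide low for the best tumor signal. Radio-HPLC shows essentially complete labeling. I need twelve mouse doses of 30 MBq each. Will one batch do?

Probably not as written. Ordinary glass can keep over four fifths of such a peptide, however hydrophilic the complex, and HPLC sees only what stays dissolved. Budget on under 180 MBq before decay, against the 360 MBq you need. That allowance rests on little evidence, so replace it with your own measurement.

1. Switch to silanized vials and try 5, 15 and 30 μg with your usual volume and heating. Run your present vial alongside them.

2. Count each withdrawn solution and emptied vial. Recovery is decay-corrected withdrawn activity over starting activity. Even silanized glass may keep some.

3. Calculate molar activity as MBq per nmol. For you, 15 μg is 6.8 nmol, giving about 130 GBq/μmol.

4. Compare biodistribution at high, intermediate and low molar activity, recording peptide mass per mouse. The least peptide may not give the best signal. Some carrier probably fills sites outside the tumor, while excess competes within it, and either extreme can roughly halve uptake. Your optimum may differ from other tracers'.

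5. Pick a mass with reproducible recovery inside that range, and confirm it at 900 MBq.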